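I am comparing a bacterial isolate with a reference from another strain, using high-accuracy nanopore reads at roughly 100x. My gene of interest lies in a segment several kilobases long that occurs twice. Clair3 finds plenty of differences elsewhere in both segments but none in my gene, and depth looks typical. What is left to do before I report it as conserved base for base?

You still need to establish which reads belong to which copy. Variant-rich duplicates can trade reads during alignment, keeping depth typical while weakening real alleles until they go uncalled.

Locate the segments by self-alignment (`nucmer --maxmatch --nosimplify`, then `show-coords -rTH -I 60`), ignoring trivial self-matches and merging overlaps. Compare their called and uncalled differences per 100 bp with the background. Next, look for positions in either segment where the bases are much more mixed than in unique DNA.

Try Medaka with your basecaller's model, since most alternatives share Clair3's blind spot. Support for its advantage is limited, so test its answer against the sequence of each copy.

Getting those sequences is the essential part. Gather and count reads extending well into unique flanks, ideally on both sides, or assemble across the segments de novo. The mixtures should disappear; otherwise, consider further copies or a mixed culture. Report conservation only if your gene's own consensus matches. Until then, say that no variants were called and the sequence is unresolved.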